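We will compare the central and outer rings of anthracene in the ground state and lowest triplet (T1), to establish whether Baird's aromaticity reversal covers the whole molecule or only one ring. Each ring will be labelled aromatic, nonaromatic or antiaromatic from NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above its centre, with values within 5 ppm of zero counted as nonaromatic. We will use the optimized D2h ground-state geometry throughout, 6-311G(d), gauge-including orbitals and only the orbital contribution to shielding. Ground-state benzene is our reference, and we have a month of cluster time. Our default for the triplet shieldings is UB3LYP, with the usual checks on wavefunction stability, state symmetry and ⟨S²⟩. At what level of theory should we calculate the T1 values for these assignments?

UB3LYP is attractive because density functional shieldings work well for ordinary aromatic ground states, where one configuration dominates and the magnetically accessible excited states lie far away. Anthracene's T1 is mainly a HOMO-to-LUMO excitation, so I would expect a reasonable energy and spin density, and your checks should catch a wrong or badly contaminated state.

The large energy separation is less secure. A paratropic ring current comes from magnetic mixing with other states, weighted by the inverse of their energy gaps. In T1, other triplets lie comparatively close, and some have substantial multiconfigurational character. Errors in those gaps and couplings can change the shielding considerably, even when the solution is stable and ⟨S²⟩ is nearly 2.

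That would be tolerable for a strongly antiaromatic single ring, where the sign would survive. Here, paratropic and diatropic contributions compete across three fused rings, and the outer rings could be only weakly affected. An error of several ppm could carry them across your 5 ppm boundary and turn a local reversal into a global one. Ground-state benzene cannot calibrate that error, and agreement between functionals would not exclude it, since they share the single-determinant description.

CASSCF with all the π orbitals treats those configurations and their response explicitly. It omits most dynamic correlation, so it is not exact, but it addresses the weakness most likely to affect your labels. Fourteen electrons in fourteen orbitals gives about nine million triplet determinants before symmetry reduction, which should be manageable in a month at one geometry.

I would calculate T1 with state-specific CASSCF(14,14)-GIAO/6-311G(d), available in Dalton. Use the same level for ground-state anthracene, with the corresponding CASSCF(6,6) for benzene, and report any ring within a few ppm of a boundary as borderline.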